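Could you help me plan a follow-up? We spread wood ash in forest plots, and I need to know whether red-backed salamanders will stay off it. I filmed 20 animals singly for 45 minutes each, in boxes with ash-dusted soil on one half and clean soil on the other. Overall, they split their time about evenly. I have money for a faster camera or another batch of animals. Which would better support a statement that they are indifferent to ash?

The 45 minutes is what stands out. Avoidance may emerge only as salamanders choose resting places, so an even split this early, however precise, leaves strong later avoidance possible. Neither purchase fixes that. Buy infrared lighting, film for about 24 hours, and score just one frame per quarter hour. Calculate each animal's percentage of positions on ash and compare these with 50% using a Wilcoxon signed-rank test. This timing is borrowed from toads, so plot cumulative occupancy and film longer if it has not levelled off. Meanwhile, call your result inconclusive.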